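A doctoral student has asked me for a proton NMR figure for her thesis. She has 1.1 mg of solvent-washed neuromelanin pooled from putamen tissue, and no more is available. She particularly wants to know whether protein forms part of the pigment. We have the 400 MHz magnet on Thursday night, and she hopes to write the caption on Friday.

Friday is too early for that caption. Her sample will yield only some 50 µg in solution, so a little adhering material could pass for a substantial protein component, even with a spotless blank.

For Thursday, I can stir the powder very slowly in 0.7 mL of DMSO-d6 for two days, leave the sonicator off, and centrifuge. The supernatant gets approximately 8,000 scans with WATERGATE.

Nobody must discard the pellet. I need about another week to put it through two or three fresh portions of solvent and repeat the identical measurement. The peaks she will find most appealing, at 3.7, 4.6 and 5.5 ppm, probably come from associated protein and should wash away, as should the aromatic one at 7.2 ppm. Dolichol's persistent 5.1 ppm peak will be my reference in a water-suppressed diffusion experiment, where faster species come under suspicion.

After COSY and HSQC checks, I will give her stacked spectra of the successive extracts. Her caption should distinguish what persists from what washes out and explain that these spectra chiefly show lipids.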